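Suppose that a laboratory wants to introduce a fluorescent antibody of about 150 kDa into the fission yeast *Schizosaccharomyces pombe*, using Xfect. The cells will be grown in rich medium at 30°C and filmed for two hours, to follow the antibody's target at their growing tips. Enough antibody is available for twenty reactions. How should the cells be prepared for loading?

The problem sets a large cargo against an enclosure that looks impassable. Such appearances encourage removal of the enclosure before anyone has tried delivery through it, and whatever else it does for the specimen is then lost, perhaps needlessly. Fission yeast stripped of its wall becomes fragile and rounds up, so the laboratory would lose the very tips it hopes to film.

Two other yeasts give grounds for doubting the size argument. In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect delivers β-galactosidase, three times the mass of an antibody, about equally well to intact cells and spheroplasts. The mechanism is unknown, so success in fission yeast is a possibility to be checked.

Begin with the wall on, and spend the antibody on buffer and growth phase. Compare early and mid-log cells in PBS and in salt-free 10 mM MES, pH 6.0. The early-log MES combination improves delivered enzyme activity about two and a half times in *C. utilis*, but may not be best here. For each condition, complex 4–5 µg of antibody for 30 minutes and expose cells for an hour, alongside a control without peptide. Choose the condition with the most interior fluorescence above its control, disregarding the rim, and confirm that the antibody reaches its target before filming.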